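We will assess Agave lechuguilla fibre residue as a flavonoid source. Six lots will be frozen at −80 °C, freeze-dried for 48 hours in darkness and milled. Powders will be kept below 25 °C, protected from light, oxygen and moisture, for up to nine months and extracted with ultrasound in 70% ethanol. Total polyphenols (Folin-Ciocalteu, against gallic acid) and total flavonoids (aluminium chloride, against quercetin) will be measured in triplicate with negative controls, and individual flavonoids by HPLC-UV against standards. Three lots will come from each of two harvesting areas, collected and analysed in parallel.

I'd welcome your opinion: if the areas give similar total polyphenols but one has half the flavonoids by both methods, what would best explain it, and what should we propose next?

The flavonoids begin in the leaf, where their abundance depends on light, water supply, age and genotype. Fibre removal crushes that tissue and exposes them to oxidases and glycosidases until freezing. Losses here could matter if one area's residue lay wet or in the sun much longer, but parallel collection with comparable handling makes a consistent twofold loss unlikely.

Freezing and freeze-drying then largely halt enzyme activity. Slow oxidation could continue in the powder, but darkness, dryness and oxygen exclusion suppress the main routes of degradation. Storage would have to destroy an extra half of one area's flavonoids under the same conditions and over the same period. Modest losses shared by both are far more plausible.

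Ultrasound in 70% ethanol recovers most free flavonoids and their glycosides while leaving wall-bound material behind, and recovery should be similar for equally milled residues of one species. Aluminium chloride responds unevenly to different flavonoids, and HPLC quantifies only those matched to standards, so a change in chemical form could resemble a change in amount. However, these different biases are unlikely to produce the same halving. Folin-Ciocalteu responds to many phenolics and other reducing substances, so its similar totals are no contradiction. For illustration, if flavonoids supplied a fifth of that signal, halving them would lower it by only a tenth, easily offset by other compounds.

The best explanation is a real difference in phenolic composition between the areas, probably reflecting growing conditions or plant populations, although these lots cannot identify the cause. The next proposal should be to sample both areas across seasons, recording leaf age, rainfall, light and soil, and to identify which HPLC peaks account for the gap. Meanwhile, the richer area is the preferred source, and lots should be graded by HPLC flavonoid yield per gram of dry residue, since total polyphenols would miss the difference.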